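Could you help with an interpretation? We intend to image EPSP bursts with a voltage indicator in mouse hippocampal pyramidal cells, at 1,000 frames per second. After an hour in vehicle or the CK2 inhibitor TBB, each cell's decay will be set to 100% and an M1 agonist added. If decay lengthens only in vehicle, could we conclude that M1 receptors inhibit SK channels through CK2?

Your inference assumes that the drug influences the signal only through the step you care about. When it also alters something else upstream of the measurement, the difference between groups contains both actions. In endothelial cells, for example, the Notch inhibitor DAPT can also reduce calcium entry, for unknown reasons, so Notch receives credit for losses it may not explain.

For you, SK is just one influence on how quickly voltage falls. If TBB has already slowed that fall, a flat response could mean that the EPSP is near its limit, with the receptor's pathway to SK intact.

So the conclusion wouldn't yet follow. In rat electrode recordings, CK2 inhibitors can lengthen decay even with SK blocked, and TBB can seemingly abolish an M1 response while SK current is still being inhibited. Setting baseline to 100% removes the warning sign. This isn't consistent between laboratories, so treat it as a suspicion: compare baselines in milliseconds, and image a 20–30 minute TBB application in apamin. Additional slowing would leave your block inconclusive.

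To decide about CK2, voltage-clamp some cells in TTX and XE-991 and record tail currents at baseline, in agonist and in 100 nM apamin. Subtract the last from the other two, then divide agonist by baseline. A CK2 requirement predicts a ratio nearer 1 in TBB than in vehicle.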